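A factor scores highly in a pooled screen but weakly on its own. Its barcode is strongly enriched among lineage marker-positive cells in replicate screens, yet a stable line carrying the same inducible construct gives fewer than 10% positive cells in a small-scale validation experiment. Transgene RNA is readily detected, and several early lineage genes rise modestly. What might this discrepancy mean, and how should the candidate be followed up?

My best bet is that the factor starts the lineage program but needs something the pool supplied to finish it. Replicate enrichment and rising early genes make it worth pursuing. First, though, check that the results really conflict. If background conversion is 0.2%, a factor giving 8% is enriched 40-fold, so a strong hit can be an inefficient converter.

If the gap is real, the likeliest missing ingredient is a second factor, especially if screen cells carried several constructs. Look for barcodes that co-occur with yours in single positive cells, since bulk counts lose that information. Alternatively, add the top five to ten other hits individually to the stable line.

Next comes dose. Sorting can select rare cells with very high expression, whereas a stable line may express modestly or unevenly, which bulk RNA won't reveal. Co-stain for the factor and the lineage marker across about 0.1 to 2 µg/mL doxycycline, assuming a Tet system. If only the brightest cells convert, rederive at higher copy number and test several clones.

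The pool may also have supplied signals from neighboring cells, or simply a different density, medium or duration. Match the screen conditions, including the base medium and any replating during induction, since either can strongly affect conversion, at least from pluripotent cells to endothelium. Then mix labeled candidate cells into the pool at about 5%. Better conversion there points to a secreted or contact signal, which conditioned medium can help distinguish.

Before the next experiment, sequence the library construct to confirm that the barcode belongs to this factor and isoform. I would then run one plate comparing the stable line with fresh delivery at low and high copy number, alone and with the best partners. Include uninduced and neutral-construct controls, and read at the screen endpoint and four days later. Use a second lineage marker, because the factor might switch on the sorting marker without changing cell identity.

If nothing helps, rescreen the library in the candidate line to find its partner. If fresh delivery gives only the sorting marker, move on to other hits.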